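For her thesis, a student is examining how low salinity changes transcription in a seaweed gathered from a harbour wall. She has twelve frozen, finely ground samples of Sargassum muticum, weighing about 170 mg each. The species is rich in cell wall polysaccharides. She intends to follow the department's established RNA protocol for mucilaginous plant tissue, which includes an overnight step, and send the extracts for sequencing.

Question 1. When is the customary CTAB extraction a poor choice for seaweed?

It is poor for agar-producing reds, where quick guanidine lysis and a silica column recover several times more RNA, usually more intact.

Question 2. Does that apply to her samples?

No, it does not. Sargassum is a brown alga, whose phenolics and alginate tend to make columns fail.

Question 3. How should she proceed?

She should keep the customary approach, lysing in CTAB, extracting with phenol-free chloroform and precipitating with lithium chloride, followed by DNase treatment and an integrity check.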